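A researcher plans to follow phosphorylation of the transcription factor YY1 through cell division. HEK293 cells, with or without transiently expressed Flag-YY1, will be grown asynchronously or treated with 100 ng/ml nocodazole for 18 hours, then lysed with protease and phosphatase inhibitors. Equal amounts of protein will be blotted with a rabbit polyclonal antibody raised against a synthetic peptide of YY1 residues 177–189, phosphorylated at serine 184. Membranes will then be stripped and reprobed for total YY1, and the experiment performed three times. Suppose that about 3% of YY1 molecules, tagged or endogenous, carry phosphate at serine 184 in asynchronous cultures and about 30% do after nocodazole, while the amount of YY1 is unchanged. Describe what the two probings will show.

Let's start with what is on the membrane. Each untreated and treated pair holds equal YY1, but the phosphorylated share rises from 3% to 30%, giving us ten times as much epitope.

Could the polyclonal also bind unphosphorylated YY1? If it gives 1% as much signal per molecule, we get 30.7 over 3.97, or about eightfold. At 10%, we still get about threefold. To lose the increase, we would need nearly equal recognition of both forms. A short peptide with a central phosphate favours phosphate-dependent binding, and such antibodies are normally purified for that selectivity, so some compression is plausible but a flat result is unlikely.

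We might also worry that incomplete stripping carries signal into the second probing, but a small residue would add little to a strong total YY1 band.

So we expect the first probing to show faint bands in asynchronous cells and much stronger ones after nocodazole, approaching tenfold within the linear range. Endogenous YY1 runs at roughly 65 kDa, and transfected cells add Flag-YY1 at or just above it, with the same proportional rise. The reprobe should show equal total YY1 with and without nocodazole, and more in the transfected lanes.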